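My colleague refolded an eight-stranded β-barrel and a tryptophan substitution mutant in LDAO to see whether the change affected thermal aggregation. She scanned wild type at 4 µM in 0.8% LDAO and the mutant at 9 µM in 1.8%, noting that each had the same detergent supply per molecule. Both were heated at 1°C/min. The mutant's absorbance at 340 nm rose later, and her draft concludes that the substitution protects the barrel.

The conclusion does not yet follow, because wild type alone might show the same shift between these two conditions. Both ratios are about 8,600:1, but the mutant had roughly 77 mM LDAO against 34 mM. Scaling protein and detergent up together can delay aggregation, apparently because the benefit of the detergent exceeds the cost of the protein. An existing surplus of micelles does not rule this out. Additional micelles may keep partly unfolded barrels apart, though that explanation is untested.

She should list both absolute concentrations beside every ratio and then build two wild-type series. One should span 5 to 25 µM protein in 1% LDAO. The other should run from 2.5 µM in 0.5% to 20 µM in 4%, preserving the ratio. The midpoint is likely to drop across the first and rise across the second. That expectation rests on just one barrel variant, so she must measure her own slopes.

Before heating, she should check circular dichroism spectra and oligomer content, especially at the lowest detergent level. She should then record both series against detergent-matched blanks at several rates between 0.5 and 5°C/min and fit A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], where Tm is the apparent midpoint and w the width. A missing transition gets no value.

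Plots of Tm against concentration and rate will show where the response is linear. It may bend above about 2% LDAO or 2°C/min. Within the linear region, she should pick a dilute, well-folded sample whose transition finishes, perhaps 5 µM in 1% at 1°C/min, and use exactly that for both proteins.

Finally, she should repeat with independent refoldings and run circular dichroism melts at 215 nm, whose midpoints may be several degrees higher. A persistent difference would support resistance to aggregation, though irreversible scans cannot establish equilibrium stability.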